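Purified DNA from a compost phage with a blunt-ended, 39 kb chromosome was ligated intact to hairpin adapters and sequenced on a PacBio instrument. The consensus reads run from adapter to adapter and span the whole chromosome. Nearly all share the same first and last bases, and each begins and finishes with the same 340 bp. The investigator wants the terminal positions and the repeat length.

A read edge marks an adapter junction, so its position equals the true end moved inward by whatever DNA was lost. In Ion Torrent fragment libraries, that displacement can be roughly 75 bp despite sharp peaks, which makes run-off Sanger confirmation necessary. Here, adapters were joined directly to intact, blunt chromosomes, and the reads include both junctions. The displacement is therefore zero, and read edges equal molecule ends. Trim the adapters, take the most frequent first and last positions as the termini, and report the repeat as 340 bp.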